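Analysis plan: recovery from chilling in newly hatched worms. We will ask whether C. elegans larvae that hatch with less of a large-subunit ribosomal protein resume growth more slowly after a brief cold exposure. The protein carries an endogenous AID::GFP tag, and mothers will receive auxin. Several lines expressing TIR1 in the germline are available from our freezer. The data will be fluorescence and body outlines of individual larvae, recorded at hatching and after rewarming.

We will settle the driver before optimizing dose, since gld-1p can leave hatchling ribosomal protein unchanged even at 1 mM auxin. We will start with sun-1p::TIR1, active in the germline and early embryo, giving 250 µM IAA for 24 hours from L4 at 25°C. That choice rests on RPS-26 alone, so we will verify our target by comparing background-subtracted fluorescence per body area with untreated hatchlings of the same strain. We seek a 10-15% drop. Unchanged levels at high doses will prompt another driver. Chilling will immediately follow hatching, because depletion fades during L1.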